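Anyone trying to catch a protein on ribosomes would assume that stalling them harder preserves more evidence. Yet strong or prolonged drug treatment can weaken the signal, probably because the cell responds by stopping new rounds of translation. A brief, mild dose works better.

A physiologist might likewise think that the shape of a piece of chick retina is irrelevant. But corners tend to start an electrical wave, probably from tiny injuries, that can suppress responses to light throughout the piece.

Both specimens are alive, and their reaction to preparation hides what the experimenter came to see.

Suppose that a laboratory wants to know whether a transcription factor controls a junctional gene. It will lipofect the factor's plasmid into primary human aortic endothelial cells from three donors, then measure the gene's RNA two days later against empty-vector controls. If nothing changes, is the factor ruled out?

Once more, a step that seems merely technical can provoke the specimen. The plasmid stands where the drug and the corner stood, although the mechanism differs. These cells probably treat DNA in their cytoplasm as a sign of infection and suppress its expression. A true regulator could be dismissed because hardly any was made.

Gentleness is only part of the answer, since some DNA has to go in. Keep it to 2.5 µg per million cells, and temporarily block the alarm enzymes TBK1 and IKKε with 5 µM MRT67307. This yields four to five times more protein in ordinary growth medium. Add the drug with the DNA, renew it when rinsing at 4 hours, and remove it at 24, controls included. At 48 hours, confirm that the factor is present before interpreting its target.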